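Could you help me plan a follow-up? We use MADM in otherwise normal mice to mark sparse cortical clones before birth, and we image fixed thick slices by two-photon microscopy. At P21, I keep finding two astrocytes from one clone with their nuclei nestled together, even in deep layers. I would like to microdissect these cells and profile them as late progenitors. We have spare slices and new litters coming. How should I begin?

Find out whether they are dividing before you pay for sequencing. Around 20% of lineage-labelled cortical astrocytes occur in such doublets at P21, much as at P4 and P7, yet proliferation is nearly over by then. Later sisters move apart less, so your selection would probably collect mostly noncycling neighbours. Changing the label or microscope does not alter that behaviour.

Start with Ki67 on your spare slices. Define pairs as clonal partners less than a mean nuclear diameter apart in three dimensions, roughly 6 µm, and compare positivity in paired and single astrocytes within each mouse.

Because a negative stain cannot date a division, give the new pups EdU one or two days before collection at P21. I expect very few pairs to take it up. Use both intervals at P4 and P7 too, which supplies positive controls and lets you see whether sister spacing narrows with age.

The evidence for stalling is indirect, and your percentage may differ with MADM. Profile cells as progenitors only where division markers support that identity.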